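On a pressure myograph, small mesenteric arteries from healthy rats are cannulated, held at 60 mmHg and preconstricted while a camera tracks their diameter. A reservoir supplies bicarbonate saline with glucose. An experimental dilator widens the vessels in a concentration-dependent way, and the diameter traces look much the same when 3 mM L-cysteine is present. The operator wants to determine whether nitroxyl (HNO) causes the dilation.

Put about 26 µM EDTA in every solution reaching the vessel, and show that cysteine inhibits Angeli's salt before interpreting these traces.

The reason follows from what the camera sees. Diameter reflects the total dilator signal, whatever its identity. In a simple model, if a fraction f of that signal survives cysteine, matching the original response takes 1/f times the dose. Efficient scavenging makes f small and the shift large. If trace copper instead oxidises HNO to nitric oxide (NO), which cysteine does not block, f approaches one. A drug that never released HNO also gives f near one, so overlap cannot distinguish the two cases.

The copper explanation is unproven. However, without a chelator, cysteine added only minutes earlier can miss Angeli's salt in these arteries, and EDTA restores its effect. That evidence covers one donor in one vascular bed, so verify it on your rig.

1. Equilibrate with EDTA in both the superfusate and the luminal solution.
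2. Record full curves for the dilator and Angeli's salt, each with and without 3 mM cysteine, present from five minutes before dosing.
3. Repeat the Angeli's salt pair in every animal group, because success in diseased vessels does not validate healthy ones.
4. Probe NO separately with 100 µM hydroxocobalamin for 15 minutes, expecting about a four- to eightfold shift for DEA/NO. This does not validate cysteine, and ODQ cannot separate the two species.
5. Calculate percentage dilation as 100 × (diameter − constricted diameter)/(passive diameter − constricted diameter).
6. Fit the curves and report ΔpEC50 (control minus scavenger) and the change in maximum, with confidence intervals. The fold shift is 10^ΔpEC50.

Count either reduced potency or a reduced maximum as inhibition. Inhibition of both agents supports HNO without establishing it, inhibition of Angeli's salt alone argues against extracellular HNO, and inhibition of neither marks a failed assay. Label the original traces inconclusive and state their buffer.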